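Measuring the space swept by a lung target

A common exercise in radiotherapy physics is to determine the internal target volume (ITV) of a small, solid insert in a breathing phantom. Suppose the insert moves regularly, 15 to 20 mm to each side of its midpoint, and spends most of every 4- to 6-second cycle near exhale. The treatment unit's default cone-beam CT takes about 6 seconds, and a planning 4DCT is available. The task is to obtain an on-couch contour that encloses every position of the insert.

The scan lasts only about one breath, and the insert spends very little of that breath near inhale. Under these conditions, the contourable envelope can collapse to scarcely more than the insert. An observer who allows for a slightly faint tail may still miss about two-thirds of the ITV.

Sparse sampling of the inhale positions by the projections is the probable explanation. The abrupt onset may instead owe something to thresholding a gradually fading signal. For a solid 2 cm sphere in cos⁶ motion, the onset can lie between 10 and 15 mm amplitude, or by 10 mm with metal artifact reduction. Target size and contouring method might move that boundary.

The measurement is made in four steps.

1. Outline the reference ITV on the 4DCT maximum intensity projection (MIP).
2. Acquire cone-beam CT over about 60 seconds. This is the most important choice, as it can closely restore the MIP volume for regular amplitudes up to 20 mm. Reconstructing the fast data with another algorithm does not prevent collapse.
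3. Align the two image sets on the phantom body.
4. Apply a −600 HU threshold, correct the outline manually at level −375 HU and width 625 HU, and compare its volume and extent with the reference.

Each department can locate its own limit with its smallest target and largest exhale-weighted motion. Three fast scans and one slow scan are contoured blind, at the usual threshold and a lower one, and judged against the known path. Where only the lower threshold succeeds, the contouring needs revision and validation. Where only the slow scan succeeds, the test is repeated at smaller amplitudes. A sinusoidal trace is a poor substitute in this test, because it can avoid collapse while still giving an undersized, distorted envelope.

For the motion described here, take the slow scan and retain the ITV defined on 4DCT, however compact the target looks on a fast image.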